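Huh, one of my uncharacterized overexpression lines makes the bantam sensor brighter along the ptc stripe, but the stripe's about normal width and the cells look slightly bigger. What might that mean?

A brighter sensor usually means less bantam activity, and with bigger cells my first guess is increased TOR signaling. High TOR can lower both bantam activity and DIAP1 protein, apparently independently of Yorkie, and the resulting death can keep the stripe's width normal. Stain for phospho-S6 to check.

Your gene could instead reduce Yorkie activity, with slower division and continued growth giving fewer, bigger cells. Or it boosts protein synthesis, as Myc can, so the cells simply accumulate more GFP. The quickest test for that is the control sensor lacking bantam sites, or a ubiquitous fluorescent protein. If that brightens similarly, the effect probably isn't about bantam. Compare against ptc-GAL4 alone too, since the sensor has its own pattern near the compartment boundaries.

If the effect is specific, look at ex-lacZ and a diap1 transcriptional reporter. A drop there points to Yorkie, whereas lower DIAP1 staining wouldn't distinguish it from TOR. If they hold steady, try bantam-lacZ: a decrease suggests another transcriptional input, such as Dpp or Notch, while no change suggests altered microRNA processing or function.

In the same round, count nuclei across the stripe and stain for EdU and cleaved Dcp-1 to see whether cells are dividing less or dying. If they're dying, see whether mild DIAP1 coexpression uncovers overgrowth. If you have adults, the area between veins L3 and L4 and its hair density give you a cheap measure of cell size and number, since each cell makes one hair.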